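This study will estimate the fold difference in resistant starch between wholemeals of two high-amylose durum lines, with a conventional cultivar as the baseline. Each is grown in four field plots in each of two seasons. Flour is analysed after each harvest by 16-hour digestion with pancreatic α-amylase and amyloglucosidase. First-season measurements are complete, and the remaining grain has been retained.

The customary analysis pools all runs whose kit controls pass, but those controls can miss a change of α-amylase lot that doubles wholemeal readings. Purified starch can be equally unresponsive. The shift also varies among flours, so expressing results relative to the baseline cultivar will not reliably remove it.

We will therefore mill grain from both seasons identically and assay it together using one recorded, reserved lot. Plots will serve as biological replicates, and values will be expressed per unit dry weight. Stored normal and high-amylose reference wholemeals will accompany the kit controls throughout.

The whole comparison will then be repeated with only the α-amylase lot changed. The primary outcome will be the ratio between the two lines, with its confidence interval, calculated separately for each lot. A fold difference will be claimed only to the extent that both lots support it. Existing measurements from unidentified lots will be excluded.

Since knowledge of this effect is limited and does not identify which lot is accurate, neither will be designated as giving the true value.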